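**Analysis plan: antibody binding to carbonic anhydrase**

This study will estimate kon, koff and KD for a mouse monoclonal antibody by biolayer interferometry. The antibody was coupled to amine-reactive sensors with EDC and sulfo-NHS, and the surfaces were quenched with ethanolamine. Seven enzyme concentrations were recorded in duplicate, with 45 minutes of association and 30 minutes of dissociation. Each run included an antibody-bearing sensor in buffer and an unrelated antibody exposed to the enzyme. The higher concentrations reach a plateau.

We will use ordinary reference subtraction. A buffer reference can underestimate loss when an antibody is held by protein A or an Fc receptor, because some antibodies leave those surfaces faster after binding antigen. That loss can offset binding and imitate equilibrium. Here the antibody is attached through covalent amide bonds, so this route of release is absent, and no extended release test or loss term is needed.

We will align each trace to its baseline and subtract the buffer sensor from the same run. The unrelated antibody will show whether the enzyme binds nonspecifically. We will then fit association and dissociation globally to a 1:1 model, sharing kon and koff across concentrations. The observed association rate at concentration C is kon·C + koff, and KD is koff/kon.

If enough concentrations reach their plateaus, we will also fit Req = Rmax·C/(KD + C), where Req is the plateau response and Rmax is the response at saturation. We will report both affinity estimates, the residuals and the agreement between duplicates.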